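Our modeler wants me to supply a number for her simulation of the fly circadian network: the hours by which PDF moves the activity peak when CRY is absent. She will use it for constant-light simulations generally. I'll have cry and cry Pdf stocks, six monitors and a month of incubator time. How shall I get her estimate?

A single parameter presumes that an effect stays the same across the conditions being modeled. If only one of the compared groups responds to those conditions, subtraction gives a local answer that is easily mistaken for a constant.

Her simulations could cover any brightness. That matters little to cry flies, but cry Pdf flies switch from late in dim light to early in bright light, through some unidentified mechanism. One measurement could give her the wrong sign for much of her range.

I'll supply a table by intensity instead. That means about 30 flies per genotype at each of 30, 300 and 1,000 lux at the tubes, identically entrained, at one temperature, and run twice. I'll fit day-two peaks before the rhythms fade, subtract circular means, and wrap each result as ((difference + 12) mod 24) − 12. Each estimate will go to her with its bootstrap interval, periods, lamp type and light level.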